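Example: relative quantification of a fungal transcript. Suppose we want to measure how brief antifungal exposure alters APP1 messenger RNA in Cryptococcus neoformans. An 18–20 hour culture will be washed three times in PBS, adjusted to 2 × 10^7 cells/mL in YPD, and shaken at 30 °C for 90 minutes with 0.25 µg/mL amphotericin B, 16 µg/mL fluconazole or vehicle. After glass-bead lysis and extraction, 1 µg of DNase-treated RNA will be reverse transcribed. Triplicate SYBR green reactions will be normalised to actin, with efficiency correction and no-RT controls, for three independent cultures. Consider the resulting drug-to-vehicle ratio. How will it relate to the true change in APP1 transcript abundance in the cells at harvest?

Let's start with what the instrument sees. SYBR green reports double-stranded product, and the threshold cycle tells us how much template we began with. DNase and the no-RT controls address genomic DNA, efficiency correction handles unequal amplification, and a melt curve will confirm a single product. Losses shared by both transcripts cancel, leaving us with the fold change in APP1 divided by the fold change in actin.

Could dying cells produce a signal on their own? Fluconazole is mainly fungistatic, and 90 minutes is less than a doubling, so it should kill very few. Amphotericin acts faster, but this is a modest dose spread across a dense suspension, so extensive killing is unlikely. Even if some cells die, losing their RNA removes both transcripts together. To fake a twofold change, we would need a large damaged population that retained one message much better than the other. Death is therefore an unlikely main explanation, and plating at harvest would show its extent.

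Now suppose APP1 does not change at all. We would get a ratio of one unless actin moved. Our overnight cells are resuming growth in fresh YPD, and a drug that delays this could leave actin somewhat lower than in the vehicle culture. A false twofold induction would require actin to halve. That is more than we would expect from this brief, mild exposure, although a drift of a few tens of percent is plausible, especially with amphotericin. Because we always reverse transcribe 1 µg, a halving relative to total RNA would show up as a consistent one-cycle delay in the raw actin values.

So we should expect the ratio to track the true change in APP1 abundance at harvest reasonably well, in both direction and approximate size. We should report it as relative to actin, confirm that the raw actin values are steady, and use a second reference before trusting changes below roughly 1.5-fold.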